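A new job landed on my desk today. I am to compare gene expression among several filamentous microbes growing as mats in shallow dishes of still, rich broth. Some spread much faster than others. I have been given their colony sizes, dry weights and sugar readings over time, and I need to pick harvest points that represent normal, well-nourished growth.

Most people would take mats that are still growing with room to spare. But half the free amino acids can be gone at one-fifth coverage, and growth continues after they run out, even while sugar readings look reassuring. I could end up comparing different starvation responses.

I will instead measure free amino acids in filtered, deproteinized broth and divide by the uninoculated value. A pilot will show when each species still has about half or more, and I will verify every harvested dish. That cutoff is unproven, so I will check earlier mats too.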